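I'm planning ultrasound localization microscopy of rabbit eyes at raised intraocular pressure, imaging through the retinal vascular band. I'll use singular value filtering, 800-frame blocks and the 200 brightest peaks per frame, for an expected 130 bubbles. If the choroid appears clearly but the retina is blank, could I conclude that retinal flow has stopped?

You would be inferring absence from data already screened by a fixed criterion, and such screens can remove one kind of real case altogether. When zebrafish heart-surface cells are sorted, rejecting everything with a muscle marker loses genuine ventricular surface cells that inexplicably show it.

Your criterion is brightness rank. Choroidal bubbles, clutter and noise probably squeeze out retinal echoes, so a perfused retina could appear shut down.

Allowing 200 for 130 bubbles doesn't prevent this. Reprocess without the cap, changing nothing else. If coherent vessels rise above the vitreous background, the blank was an artifact. Don't quantify that map, which includes false localizations. Suppress residual clutter and subtract the vitreous intensity's standard deviation, then localize afresh. Until then, report the vessels as not reconstructed with these settings.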